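A solvent control in a coral toxicity test is meant to show that the solvent does no harm. Yet I read that dimethylformamide, by an unknown mechanism, can make a coral eject its digestive threads while its survival, colour and photosynthesis look normal. Scoring only drastic outcomes lets milder effects pass as nothing.

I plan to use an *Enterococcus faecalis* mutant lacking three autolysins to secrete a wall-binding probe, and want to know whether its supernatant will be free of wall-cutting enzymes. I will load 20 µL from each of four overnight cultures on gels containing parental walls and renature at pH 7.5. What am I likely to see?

I too would be scoring a drastic outcome, which modest damage may never produce. Clearing of the gel is my dead coral, and scattered cuts are the unscored stress. A densely cross-linked wall probably survives those cuts in one piece. I expect blank lanes, and could wrongly pass a supernatant that still contains a muramidase.

The coral worker can watch for a subtler sign, whereas I need to make clearing easier. An enzyme invisible on parental walls can show up on a poorly cross-linked derivative, so I will cast autoclaved, exponential-phase Δ*ponA* Δ*pbpF* Δ*pbpZ* cells at 0.2%, alongside parental cells. They should preferably come from our own background, because foreign walls may resist digestion. Losing wall polymers can either abolish or boost activity, so I will test every supernatant on both acid-stripped and unstripped cells.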